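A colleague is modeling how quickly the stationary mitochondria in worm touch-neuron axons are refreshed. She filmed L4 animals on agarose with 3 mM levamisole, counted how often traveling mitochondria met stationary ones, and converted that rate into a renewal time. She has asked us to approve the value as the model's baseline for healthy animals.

The encounter rate needs remeasuring first. This levamisole dose roughly doubles the proportion of mitochondria in motion and makes encounters more frequent, so renewal could look too fast. Halving the rate is no remedy, because measures shift unequally and anterograde speed actually falls. Record L4 animals under a microfluidic membrane with and without levamisole, keeping pressure and scoring identical. Calculate encounters per stationary mitochondrion per hour for each animal, and use the drug-free rate as the baseline. The effect on turnover is not firmly established, so run the model with both inputs to see how much it matters.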